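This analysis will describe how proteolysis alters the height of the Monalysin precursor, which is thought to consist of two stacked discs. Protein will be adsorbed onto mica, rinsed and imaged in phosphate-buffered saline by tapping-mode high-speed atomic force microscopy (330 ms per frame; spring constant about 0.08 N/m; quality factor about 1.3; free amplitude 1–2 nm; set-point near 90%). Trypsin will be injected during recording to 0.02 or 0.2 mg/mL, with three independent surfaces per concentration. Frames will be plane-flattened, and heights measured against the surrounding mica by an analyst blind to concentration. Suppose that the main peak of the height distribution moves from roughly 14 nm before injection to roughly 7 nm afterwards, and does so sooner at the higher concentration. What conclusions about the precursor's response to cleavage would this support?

This result would support the conclusion that trypsin cleavage converts the double-disc precursor into single discs. A shift from about 14 nm to about 7 nm is the halving expected when two similar stacked layers separate, and its earlier arrival with more enzyme indicates that proteolysis governs the timing.

Repeated tapping could in principle dislodge an upper disc, but the stated settings imply average forces of only a few tens of piconewtons, as a rough estimate, which is gentle for protein imaging. More decisively, both concentrations are scanned under the same conditions. Disruption by the tip alone would follow accumulated scanning time and would not come sooner with tenfold more trypsin. The drop will therefore be attributed to cleavage.

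For each surface, we will report the two peak heights and the time after injection at which half the particles have entered the lower class, then compare those times between concentrations. The finding will be described as cleavage-induced separation of the stacked discs on mica, consistent with an activation step that precedes membrane insertion.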